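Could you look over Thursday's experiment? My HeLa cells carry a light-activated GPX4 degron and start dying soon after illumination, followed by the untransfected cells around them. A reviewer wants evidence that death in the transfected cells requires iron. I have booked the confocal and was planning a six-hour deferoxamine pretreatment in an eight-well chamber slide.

You could wrongly conclude that iron is unnecessary. Deferoxamine penetrates cells poorly, so it can save the neighbors while transfected cells still die, even after six hours of pretreatment.

Add membrane-permeable 2,2′-bipyridyl at 100 µM about 30–60 minutes before the light and leave it on, with 0.1% DMSO and unilluminated bipyridyl controls. Mark transfected cells beforehand and count their deaths separately. Their rescue supports an iron requirement whatever deferoxamine does. Findings differ between labs, so check by putting both chelators on Thursday's slide in separate wells.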